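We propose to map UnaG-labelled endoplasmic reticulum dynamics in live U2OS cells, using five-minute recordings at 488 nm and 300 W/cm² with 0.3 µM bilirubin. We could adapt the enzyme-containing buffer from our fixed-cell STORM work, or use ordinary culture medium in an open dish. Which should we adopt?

Review: The choice determines how much oxygen meets an intense beam. Together they hasten label oxidation and probably generate species that damage cells. In the open dish, I would expect faint UnaG events and suspect that tubules would stall, understating their dynamics.

Take the enzyme route. Although UnaG darkens by photo-oxidation, scavenging leaves it blinking, with fivefold slower off-switching and more photons. It also protects Cos7 cells at this intensity, but that needs confirming in U2OS.

Use phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and bilirubin. Compare photon counts in both media, and follow movement and viability in exposed and unexposed cells for several hours.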